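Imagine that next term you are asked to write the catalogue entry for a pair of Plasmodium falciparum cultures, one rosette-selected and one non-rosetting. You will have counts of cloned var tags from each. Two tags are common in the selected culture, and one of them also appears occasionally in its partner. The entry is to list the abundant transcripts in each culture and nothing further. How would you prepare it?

Counts like these come from amplifying var cDNA, cloning it and sequencing a sample, so common transcripts turn up often and rare ones may be missed. Trouble arises when you use them to name the rosetting adhesin. As is known from one cultured line, the exclusive variant can stain on nearly all mature infected cells while another does the binding. Your entry, however, assigns no function to any protein, so profiling is enough. Tabulate each tag's share, give the number of clones sequenced, write "not detected" for zeros, and list both common tags for the selected culture.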